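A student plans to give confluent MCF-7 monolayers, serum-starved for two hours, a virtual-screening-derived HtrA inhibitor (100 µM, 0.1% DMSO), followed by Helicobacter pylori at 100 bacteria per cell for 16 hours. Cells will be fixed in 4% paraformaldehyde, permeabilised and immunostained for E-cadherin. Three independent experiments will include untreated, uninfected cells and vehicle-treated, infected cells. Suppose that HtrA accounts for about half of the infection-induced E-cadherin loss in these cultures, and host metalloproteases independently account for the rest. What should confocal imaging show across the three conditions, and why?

The fluorescence reports where the antibody's epitope remains, so I need to connect that with cleavage. MCF-7 cells have abundant junctional E-cadherin, and both HtrA and host metalloproteases shed its extracellular domain. If they act independently and contribute equally, blocking HtrA leaves about half of the loss in place.

Could the stain hide that cleavage? In permeabilised cells, an antibody against the cytoplasmic tail would also detect retained fragments and internalised protein. Over 16 hours, though, much of the cleaved material should leave the junctions or be degraded. I would expect this to soften the contrast without changing the order, and an ectodomain antibody with measurement at cell borders would minimise it.

I also wonder whether a screening compound at 100 µM could alter cell shape or staining by itself. Rounding could conceal protection, while thicker cell contacts could mimic it. To change the reading, that effect would have to rival half of the entire infection-induced loss. Nothing given suggests such activity, and 0.1% DMSO is mild and matched in the infected control. An uninfected well with inhibitor would check this cheaply, but the concentration alone doesn't make me predict an artefact. If the compound were simply inactive, the treated monolayers would look like the infected vehicle controls.

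I therefore expect partial protection. Untreated, uninfected cells should show a bright, continuous honeycomb of E-cadherin. Vehicle-treated, infected cells should show the weakest staining, with broken junctions and some loosened contacts. Inhibitor-treated, infected cells should lie between them, with more continuous borders but an evident deficit, because the host metalloproteases remain active. As a rough illustration, if infection lowers junctional signal from 100 to 40, complete HtrA inhibition would preserve about 70, and incomplete inhibition somewhat less. Failure to match the uninfected image is what even a fully effective, selective inhibitor should give here.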